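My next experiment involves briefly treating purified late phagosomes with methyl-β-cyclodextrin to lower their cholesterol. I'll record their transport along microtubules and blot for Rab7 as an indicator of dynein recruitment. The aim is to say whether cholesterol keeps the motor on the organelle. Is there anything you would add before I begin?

Add a direct dynein measurement. This treatment removes roughly half the Rab7 but leaves dynein bound and more dispersed, so neither a faint Rab7 band nor poor transport proves that the motor left. Other groups' results are not uniform, so see what your own phagosomes do. Load equal numbers of mock and treated organelles, and quantify each protein independently. Should both decrease, motor loss may explain any reduced movement. Should only Rab7 decrease, express dynein per phagosome, because dividing by Rab7 would fake an increase, and investigate its clustering and activity.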